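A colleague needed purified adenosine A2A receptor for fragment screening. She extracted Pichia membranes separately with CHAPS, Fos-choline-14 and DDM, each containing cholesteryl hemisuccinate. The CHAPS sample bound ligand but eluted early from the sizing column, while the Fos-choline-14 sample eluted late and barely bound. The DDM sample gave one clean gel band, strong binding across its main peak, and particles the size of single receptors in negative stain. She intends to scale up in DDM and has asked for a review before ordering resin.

She should scale up in DDM as planned.

Two of her samples resemble a case that calls for extra work. When one detergent gives inactive monomers, another gives active oligomers, and nothing in the screen delivers both properties, combining the two can help. With Fos-choline-14 and CHAPS, that means starting with only about 0.1% CHAPS and keeping at least as much Fos-choline-14, because mixtures dominated by CHAPS bring the oligomers back.

Her DDM sample removes the reason for doing any of this. It is pure, its binding travels with the main peak, and microscopy shows that this peak contains single receptors. The last observation matters because oligomers can also bind ligand and look uniform. One detergent already supplies what she needs, so a mixture would add variables without solving a problem.

She can keep the same DDM and sterol concentrations, run the affinity and sizing columns, and pool the monomer fractions. A routine saturation binding curve on the large batch will tell her how much active receptor is available for screening.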